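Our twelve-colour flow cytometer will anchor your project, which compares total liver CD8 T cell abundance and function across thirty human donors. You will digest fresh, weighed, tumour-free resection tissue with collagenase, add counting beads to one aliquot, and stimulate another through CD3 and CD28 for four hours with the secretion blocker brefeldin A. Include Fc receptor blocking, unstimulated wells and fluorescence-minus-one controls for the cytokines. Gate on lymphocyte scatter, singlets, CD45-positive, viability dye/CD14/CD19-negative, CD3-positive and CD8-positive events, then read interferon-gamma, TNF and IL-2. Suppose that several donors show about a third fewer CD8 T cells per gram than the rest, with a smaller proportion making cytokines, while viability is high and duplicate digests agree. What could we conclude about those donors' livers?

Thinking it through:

Fewer gated events per gram could reflect either fewer cells in the liver or losses on the way to the final gate. Collagenase can clip surface proteins and releases cells incompletely, but all donors receive the same treatment, and high viability with matching duplicates argues against erratic digestion. Marked fibrosis could lower recovery reproducibly, although nothing given points to it.

Stimulation through CD3 causes some CD3 internalisation, which could push responding cells towards the gate's edge. However, the counts come from a separate aliquot, so this cannot explain the lower abundance. The same applies to brefeldin A, which has little toxicity over four hours.

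The exclusion channel affects both aliquots. CD14 is included to remove monocytes and macrophages, but it removes any cell carrying that protein. In human liver, some resident CD8 T cells acquire CD14 from neighbouring myeloid cells, although labs disagree on how common these T cells are. Their share varies between donors, and they respond strongly to T cell receptor stimulation. Fc blocking will not prevent this staining because it is specific, and the cytokine controls do not test it. Sharing a channel with the viability dye also makes these cells hard to distinguish from dead cells afterwards.

If some donors carried CD14 on a third of their CD8 cells and the rest on very few, identical totals would appear a third apart. If, for illustration, 60% of the excluded cells and 30% of the others made cytokines, a true response of 40% would read as 30%. One gate could thus lower both measurements, and duplicate digests would reproduce the error faithfully.

The supportable conclusion is only that these livers yielded fewer CD14-negative CD8 T cells, with fewer responders among them. Lower total abundance or impaired overall function would not be established. Some exclusion of real T cells is likely, though whether it explains the whole gap is uncertain. CD14 should have its own channel before donor collection begins, so that live, single CD8 T cells are counted and assessed with and without it.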